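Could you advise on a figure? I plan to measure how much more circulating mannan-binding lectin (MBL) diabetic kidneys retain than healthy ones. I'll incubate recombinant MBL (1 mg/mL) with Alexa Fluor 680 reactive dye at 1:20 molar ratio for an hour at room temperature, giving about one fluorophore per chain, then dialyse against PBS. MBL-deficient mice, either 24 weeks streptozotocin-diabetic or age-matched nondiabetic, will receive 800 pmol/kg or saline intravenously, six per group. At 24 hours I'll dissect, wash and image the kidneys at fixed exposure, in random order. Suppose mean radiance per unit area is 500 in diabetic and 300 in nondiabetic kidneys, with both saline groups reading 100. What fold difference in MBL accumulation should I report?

The reactive dye attaches covalently to lysines and other free amines, and dialysis removes what hasn't coupled. Kidney radiance is then the tissue's own fluorescence plus a signal roughly proportional to the tracer retained. The saline groups measure the first part, so it has to come off before you take a ratio.

I do wonder whether the dye could change how MBL behaves, since binding depends on clustered sugar-recognition domains in an intact oligomer. To mislead you, it would have to disable much of the protein or redirect it differently in diabetic kidneys. But about one dye per chain is light labelling, spread over many possible lysines, and an hour at room temperature is unlikely to disturb oligomers held together by collagen helices and disulfide bonds. Both groups also receive the same preparation, so a modest loss of binding activity would lower both signals and largely cancel in the ratio. I wouldn't change the interpretation for that.

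So the diabetic kidneys give 500 − 100 = 400, the nondiabetic kidneys give 300 − 100 = 200, and the ratio is 2.0. Dividing the raw readings would give 1.67, which understates the difference because both include background.

Report twofold greater MBL accumulation in diabetic kidneys at 24 hours, measured as background-subtracted radiance per unit area. In the figure, show the individual mice from all four groups and give a confidence interval for the ratio.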